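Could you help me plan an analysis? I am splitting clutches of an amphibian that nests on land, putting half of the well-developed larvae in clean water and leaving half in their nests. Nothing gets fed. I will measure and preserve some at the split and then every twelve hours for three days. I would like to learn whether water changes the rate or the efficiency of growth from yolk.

Most people would start by comparing growth curves, but those cannot separate yolk use from unnoticed feeding. Two days in apparently clean water can leave larvae with full guts and feces while nest siblings remain crammed with yolk.

Begin at the dissecting microscope instead. View every belly in both groups, opening it if necessary, and record yolk, foreign material and feces separately. Confine yolk claims to samples taken before ingestion. If sizes diverge only later, report both explanations. Evidence for this feeding is limited to one species, and its effect on growth is unmeasured.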